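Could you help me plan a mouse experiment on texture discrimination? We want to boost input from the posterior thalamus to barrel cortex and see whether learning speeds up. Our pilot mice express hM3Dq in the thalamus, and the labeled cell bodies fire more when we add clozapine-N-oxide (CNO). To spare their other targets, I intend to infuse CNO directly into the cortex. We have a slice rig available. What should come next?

Most people would start the infusions, taking the extra thalamic firing as validation. However, your drug will act on terminals, where hM3Dq can weaken transmission. Support for this comes from limited rat prefrontal-amygdala slice work, and results elsewhere are mixed, so establish the direction in barrel cortex first.

1. Express channelrhodopsin in the thalamus, with or without hM3Dq, for about six weeks.
2. Cut cortical slices that exclude the thalamus. Hold neurons at −70 mV in picrotoxin and adjust the light for submaximal currents around 100 pA.
3. Every 30 seconds, give two flashes separated by 50 ms. Collect five steady minutes before adding 10 μM CNO.
4. Using the last five minutes in drug, compute 100 × (CNO − baseline)/baseline and test for change in either direction.
5. Divide the second response by the first. If this ratio climbs as the first response shrinks, release has probably fallen. Both measures should stay flat without hM3Dq.

Call the infusion a boost only if the currents grow. If they do not, consider optogenetic stimulation, which needs separate validation and may recruit collaterals.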